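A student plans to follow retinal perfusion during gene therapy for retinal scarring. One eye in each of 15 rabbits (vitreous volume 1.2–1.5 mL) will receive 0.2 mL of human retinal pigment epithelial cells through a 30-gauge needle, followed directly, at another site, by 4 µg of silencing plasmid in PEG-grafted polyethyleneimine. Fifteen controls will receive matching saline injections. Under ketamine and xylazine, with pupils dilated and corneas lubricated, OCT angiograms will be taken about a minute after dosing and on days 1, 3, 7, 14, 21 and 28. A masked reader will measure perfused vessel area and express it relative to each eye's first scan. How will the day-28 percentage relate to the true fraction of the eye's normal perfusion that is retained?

Let's imagine that we reach day 28 with good images, and scarred eyes appear to have retained all their perfusion, or even gained some. Since the result is a ratio, we should work back through both the final scan and the first one.

Could a lasting pressure change from the injections distort the final scan? It would have to persist for four weeks, whereas 30-gauge punctures seal readily and excess fluid drains over minutes to hours. Later inflammation or detachment might alter pressure, but the injected volume itself is unlikely to matter by then.

Now we look at the denominator. We have put 0.2 mL, plus a second injection, into an eye with 1.2–1.5 mL of vitreous, adding at least 13–17% of that volume. The eye wall stretches little, so even with some reflux, pressure will probably rise by many tens of mmHg and still be high a minute later. It can approach retinal arterial pressure, especially under ketamine and xylazine. Flow then slows or stops, and vessels below the OCT angiography detection threshold disappear from the measured area.

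If that scan captures, for illustration, half the normal area, an eye that truly retains 60% will read as 120%. Saline controls have the same pressure spike, so the groups can look reassuringly matched at baseline. Dividing by their result will not reliably rescue us, because the suppression varies steeply with reflux, eye size and timing.

We should therefore expect the day-28 percentage to overestimate the fraction of normal perfusion retained, probably substantially and often exceeding 100%. The student should take the reference scan before either injection, under the same anaesthesia and dilation, and use tonometry to confirm normal pressure at reference and follow-up scans. The one-minute scan is useful only as a record of the acute injection effect.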